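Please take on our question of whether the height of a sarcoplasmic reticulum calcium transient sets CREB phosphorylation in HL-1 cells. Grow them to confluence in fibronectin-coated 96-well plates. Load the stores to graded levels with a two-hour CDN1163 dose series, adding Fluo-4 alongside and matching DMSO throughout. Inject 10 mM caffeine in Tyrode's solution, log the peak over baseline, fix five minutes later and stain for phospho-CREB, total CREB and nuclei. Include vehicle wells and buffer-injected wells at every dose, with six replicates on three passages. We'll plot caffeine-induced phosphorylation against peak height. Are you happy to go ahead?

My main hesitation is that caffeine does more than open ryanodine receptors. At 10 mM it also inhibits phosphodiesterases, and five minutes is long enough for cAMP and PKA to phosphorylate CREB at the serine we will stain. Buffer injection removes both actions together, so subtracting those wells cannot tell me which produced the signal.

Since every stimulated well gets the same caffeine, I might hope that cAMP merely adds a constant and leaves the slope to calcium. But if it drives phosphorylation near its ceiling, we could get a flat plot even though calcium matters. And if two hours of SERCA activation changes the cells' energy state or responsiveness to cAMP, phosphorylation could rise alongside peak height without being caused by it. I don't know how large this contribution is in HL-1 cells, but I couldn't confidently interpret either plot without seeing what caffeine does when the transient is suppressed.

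Suppressing it would only show that calcium matters, though. To credit height, I also need to know that the transients last equally long across doses, and we plan to log just one number from five minutes of signalling.

Pharmacology alone would not warn me here, since SERCA contributes little to decay while caffeine is present. It took measurements, so far only a few, to suggest that CDN1163 tends to slow calcium clearance in these cells dose-dependently, by tenfold or more at the high end. The cause is unsettled and the size may differ in our cultures, but our tallest transients risk also being much the longest.

I am therefore not happy to go ahead as written. I'll first run one plate, sampling Fluo-4 every second until fixation and plotting half-decay against dose, with BAPTA-AM wells to check the calcium-independent contribution. If decay lengthens as the peak grows, we should grade the stores by another means, shown to preserve decay, before asking whether height sets phosphorylation.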